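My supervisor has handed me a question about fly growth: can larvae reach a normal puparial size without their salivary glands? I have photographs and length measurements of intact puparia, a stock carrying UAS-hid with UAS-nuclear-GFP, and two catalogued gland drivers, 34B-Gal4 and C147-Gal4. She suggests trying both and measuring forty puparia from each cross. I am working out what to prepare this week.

If I rushed ahead, I could end up reporting that larvae cannot live without glands. Neither driver gives surviving larvae with hid, and nor do AB1 or T155. Their agreement would look persuasive, yet glandless larvae can pupariate on soft food. The deaths probably reflect expression in vital organs, although that is an inference.

My first task is therefore to request hsp70-Gal4, specifically a GawB-derived line such as the working third-chromosome insertion. Left unshocked, it expresses in the glands during every instar, possibly through a cryptic enhancer in the vector. I cannot assume that other heat-shock constructs do this.

When it arrives, I will cross it to UAS-nuclear-GFP alone and inspect first, second and third instars at our rearing temperature. Once I am satisfied that fluorescence is confined to the glands, I will cross it to our hid and GFP stock.

Both crosses will live at 25°C from egg laying until pupariation. Heat stress could switch on Gal4 across the whole animal, so they must remain below 30°C even under the microscope lamp. That also excludes any Gal80ts shift at 30°C or higher.

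For food, I will freshly mix about equal parts dry yeast and water and keep the paste moist, since saliva is thought to lubricate meals. The reporter-only controls get the same diet and will replace my old photographs.

Before measuring anything, I need to see clear glands in controls and none in living hid animals. Stray green nuclei would warn me of unwanted induction.

Finally, I have no established figures for survival or delay, so a pilot must supply the fraction of hatchlings that pupariate. I will collect at least forty divided by its lower confidence limit. My report should note that the exact time of gland loss is unknown and that expression in dispensable tissues remains possible.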